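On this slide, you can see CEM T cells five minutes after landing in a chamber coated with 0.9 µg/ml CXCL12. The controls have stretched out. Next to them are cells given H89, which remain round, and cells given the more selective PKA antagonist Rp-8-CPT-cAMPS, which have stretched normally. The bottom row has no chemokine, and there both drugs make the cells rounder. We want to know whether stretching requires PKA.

You may vote no, trusting the cleaner drug. But think about what each drug is up against. H89 faces ATP, which stays fairly steady. The Rp compound faces cAMP, and the more cAMP there is, the more antagonist you need. You learned that Gi lowers cAMP, yet in these cells CXCL12 pushes it up within half a minute or so, partly using calcium. That bottom row hints at a drug that wins at rest and loses during stimulation.

So make the contest easier. Keep the drug dose, coat with a third or a quarter as much chemokine, and make sure controls still stretch. Measure how far each group moves from its own resting roundness. If Rp now limits stretching, your no was premature.

For a yes, I also want a biosensor showing PKA switching on first, and agreement from Ht31, which pulls PKA off its anchors without facing cAMP. Show me both doses, too.

This account comes mostly from inhibitors in one cell line. You can test it by watching whether PKA activity breaks through at the stronger dose.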